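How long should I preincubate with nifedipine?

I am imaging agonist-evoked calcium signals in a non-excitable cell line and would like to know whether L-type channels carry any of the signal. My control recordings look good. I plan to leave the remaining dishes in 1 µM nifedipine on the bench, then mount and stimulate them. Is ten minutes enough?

Do that incubation on the microscope, recording two drug-free minutes and all ten minutes of exposure, with matching vehicle runs. Nifedipine alone can elevate Ca²⁺ in some non-excitable cells, making the next response look inhibited. Evidence is sparse, so check your line. If it rises beyond vehicle, even briefly, nifedipine cannot answer your question. Try an unrelated blocker, checked likewise.

Before any of this, though, swap about 50 mM NaCl for KCl. If cells ignore that depolarisation yet respond to your agonist, L-type involvement is already unlikely.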